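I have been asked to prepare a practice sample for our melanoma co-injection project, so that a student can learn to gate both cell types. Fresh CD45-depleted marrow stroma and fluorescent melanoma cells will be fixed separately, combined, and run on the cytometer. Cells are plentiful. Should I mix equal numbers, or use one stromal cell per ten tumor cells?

Choosing a high proportion makes me pause, because adding more of something active can reduce its effect. In mice, these stromal cells can suppress tumors at one per ten, yet do little at equal numbers and nothing evident at two per tumor cell. That is unexplained, and labs' results are mixed, so anyone measuring growth should start low and check.

Whatever the mechanism, though, it needs a growing tumor, and my sample will be dead cells in a tube. There is no suppression to lose. More stromal cells will simply give more stromal events, making that population easier to see.

I'll mix equal numbers, with the ordinary unstained and single-color controls, and leave the one-per-ten starting ratio for the animal experiments.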